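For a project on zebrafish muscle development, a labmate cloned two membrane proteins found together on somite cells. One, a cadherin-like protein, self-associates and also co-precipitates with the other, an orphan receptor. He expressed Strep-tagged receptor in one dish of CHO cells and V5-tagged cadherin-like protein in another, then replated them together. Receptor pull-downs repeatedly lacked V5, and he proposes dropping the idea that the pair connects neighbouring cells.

Putting one protein in each population is customary, but it assumes that the receptor can reach across unaided. It may first need the cadherin-like protein in its own membrane, as it has in somites. This behaviour is sparsely documented, though a self-associating partner makes it plausible. Before giving up, he should add an HA-tagged copy to the receptor cells, replate them with the V5 cells, and probe the pull-down specifically for V5. Signal above no-receptor, no-V5 and pooled-lysate controls would reveal an association across cells that his first design missed.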